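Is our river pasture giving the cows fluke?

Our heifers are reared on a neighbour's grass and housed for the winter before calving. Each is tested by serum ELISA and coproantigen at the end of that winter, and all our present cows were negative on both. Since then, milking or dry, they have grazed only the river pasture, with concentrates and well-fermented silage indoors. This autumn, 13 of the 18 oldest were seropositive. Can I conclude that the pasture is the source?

Yes, that is the reasonable conclusion. Positive old cows can mislead when they might have brought untreated infection from their heifer grazing, because a few surviving flukes can maintain antibodies for years. Yours were negative on both tests after a winter indoors, long enough for infection from the neighbour's grass to show. They have since seroconverted, and the river pasture is their only plausible exposure, including during dry periods. You do not need an age profile or a further season of follow-up to locate the source.

Go ahead with control for the adult herd. Fence off or avoid wet margins and muddy hollows, particularly in late summer and autumn, and provide troughs on firm ground. Ask your vet to choose and time a flukicide permitted for dairy cows, observing its milk withdrawal period.

Then monitor the trend in bulk milk antibodies. Allow time for a response, because antibodies can take around six months to disappear after effective treatment, and returning cows to infective ground can keep levels up.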